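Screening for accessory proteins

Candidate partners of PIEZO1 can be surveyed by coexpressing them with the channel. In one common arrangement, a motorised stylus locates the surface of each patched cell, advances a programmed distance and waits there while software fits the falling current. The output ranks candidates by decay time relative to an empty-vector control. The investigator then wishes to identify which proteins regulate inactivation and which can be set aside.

A low rank cannot exclude a regulator. While the stylus waits, the cell yields and force declines. The resulting deactivation probably keeps decay fast even when a partner greatly weakens inactivation. Cell-attached pressure clamp should therefore be the primary screen, covering apparent negatives too. Compare the fraction of current surviving 500 ms of near-saturating suction, and the response to −60 mmHg immediately after 500 ms at −20 mmHg relative to a rested response. Exclusion requires both to match controls. Because findings vary between laboratories, verify the discrepancy locally using a known inactivation-impaired mutant.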